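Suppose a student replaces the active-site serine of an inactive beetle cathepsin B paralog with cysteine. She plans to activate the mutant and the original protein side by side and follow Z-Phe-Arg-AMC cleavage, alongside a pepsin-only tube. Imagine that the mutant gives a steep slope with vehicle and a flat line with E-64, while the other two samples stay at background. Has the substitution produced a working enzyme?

**When can E-64 mislead in such work?**

It misleads when restored activity partly resists it, as with the unstable, cysteine-restored fluke paralog TrCB1.6. Requiring full inhibition then rejects a real rescue, which comparison with the identically processed parent would reveal.

**Does that difficulty arise here?**

No. E-64 abolishes this mutant's activity while the vehicle sample remains active, so there is no resistant fraction to explain.

**What should she conclude?**

With parent and mock both inactive, the usual criterion applies. She should report restored, E-64-sensitive cysteine peptidase activity.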